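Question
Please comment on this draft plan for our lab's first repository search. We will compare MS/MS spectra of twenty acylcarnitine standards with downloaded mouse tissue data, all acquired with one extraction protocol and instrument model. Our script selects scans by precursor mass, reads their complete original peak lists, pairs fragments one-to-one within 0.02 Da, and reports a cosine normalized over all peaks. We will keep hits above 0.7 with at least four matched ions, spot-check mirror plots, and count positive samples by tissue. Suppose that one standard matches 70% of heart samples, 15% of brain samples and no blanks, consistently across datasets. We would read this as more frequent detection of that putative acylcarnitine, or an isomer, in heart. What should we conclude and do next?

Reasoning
The interpretation rests on a match identifying something narrower than the acylcarnitine class. These compounds are known to share a dominant fragment near m/z 85 and smaller ones near 60 and 144, so different members can score well against each other. If that were driving your hits, the heart signal could belong to some other abundant acylcarnitine.

Your script selects by precursor mass first, however, which excludes ordinary differences in chain length and saturation. Close isobars are harder, but the familiar hydroxyl and dicarboxyl pairs differ by about 0.036 Da, so accurate precursor masses distinguish them, and their chain-retaining fragments fall outside your tolerance. The main remaining ambiguity is isomerism, which your wording already allows.

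Could an unrelated molecule pass on a few coincidental peaks? That would be a serious risk if the script discarded unmatched peaks before scoring. You read complete peak lists and normalize over everything, so unexplained intensity lowers the score. One-to-one pairing prevents double counting, and the four-ion minimum stops the dominant fragment from carrying a match alone. The mirror plots should expose matches padded with noise, while clean blanks and agreement across datasets argue against contamination or one bad batch.

The strongest alternative is that brain contains the compound but yields fewer usable spectra, because its lipids suppress ionization, compete for fragmentation or enter the same isolation window. A shared protocol and instrument model do not exclude this. It would undermine a claim about concentration or absence from brain, but you claim only more frequent detection. The direction is also biologically plausible, since heart relies heavily on fatty acid oxidation. I find a real, recurring detection difference much more convincing than a matching artefact.

You can conclude with good confidence that this putative acylcarnitine, or an isomer, is detected more often in heart than in brain in these data. Run the search as drafted, including the planned spot checks, and report the 70% and 15% with their sample counts in the wording you propose.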